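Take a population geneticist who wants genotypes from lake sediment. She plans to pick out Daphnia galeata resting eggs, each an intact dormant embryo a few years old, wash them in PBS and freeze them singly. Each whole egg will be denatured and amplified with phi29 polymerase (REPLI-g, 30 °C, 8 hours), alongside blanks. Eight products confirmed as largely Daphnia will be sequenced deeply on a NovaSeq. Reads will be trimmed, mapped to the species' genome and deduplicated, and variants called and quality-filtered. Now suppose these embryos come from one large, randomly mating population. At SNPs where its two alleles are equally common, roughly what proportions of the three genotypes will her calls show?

The starting point is how these embryos were made. Daphnia galeata normally produces its resting eggs sexually, so each is a fresh combination of two gametes, despite the clonal reproduction that fills the rest of the season. With random mating and both alleles at 0.5, half the embryos should be heterozygous at a given SNP.

The main thing that could separate your calls from those true genotypes is allelic dropout. When phi29 starts from a single diploid cell, each allele is one molecule, and a break or a late priming event can make a heterozygote look homozygous. A resting egg, however, is an embryo that has already divided many times before arresting, and it holds roughly a thousand to a few thousand cells. Chance differences in amplification therefore average out over many copies of each allele. Even if only a few percent of those copies were accessible, you would have dozens per allele, whereas substantial dropout requires getting down to a handful. Coverage will be uneven between regions, but both alleles should appear wherever depth passes your filters.

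Decay or contamination could also reduce the effective template. These are intact embryos only a few years old, though, and you are sequencing products already confirmed as largely Daphnia, so the near-total loss of template needed to change the answer is unlikely. Read fractions centred near 0.5 at heterozygous sites in each egg would confirm balanced amplification.

You should see approximately Hardy-Weinberg proportions: 25% homozygous for one allele, 50% heterozygous and 25% homozygous for the other. Among eight eggs that averages two, four and two. Individual SNPs will scatter widely around those counts, but the total across many such SNPs should be close to 1:2:1.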